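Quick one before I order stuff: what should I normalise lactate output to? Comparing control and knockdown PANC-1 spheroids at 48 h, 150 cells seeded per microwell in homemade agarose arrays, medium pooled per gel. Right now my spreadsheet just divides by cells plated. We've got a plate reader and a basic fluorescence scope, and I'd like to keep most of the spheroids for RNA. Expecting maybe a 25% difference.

Normalise to total DNA per gel at 48 h, and order a fluorescent dsDNA kit such as PicoGreen, assuming your reader does fluorescence (about 480 nm excitation, 520 nm emission). Cells plated misses differences in loading, growth and survival, any of which could create or hide a 25% effect.

After collecting the medium, photograph each gel and recover all its spheroids. Check a few wells from rim to floor, since walls roughened by demolding can strand cells that make lactate but never join a spheroid. If you see many, flush them into the pool too. The cleanest approach is to lyse the whole pool, take about 10% for DNA and use the rest for RNA, because lysate splits much more evenly than intact spheroids. Take that aliquot before any DNase or genomic DNA removal step. Guanidine lysis buffers interfere with the dye, so dilute heavily, match the buffer in your standards, and check spike recovery on a spare gel. If that leaves too little signal, or you use TRIzol, digest a counted sample of 20 to 30 spheroids with proteinase K and scale up by the number in the gel.

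If your reader is absorbance only, use BCA protein on a well-washed sample or on parallel gels. Summed spheroid volume from your photographs is a free cross-check, but I wouldn't rely on it alone, since a knockdown can change compaction or cell size.

For the lactate itself, subtract a cell-free gel incubated with the same medium, as serum contributes lactate. Include the gel's volume when calculating the total, because lactate diffuses into agarose. Deproteinise samples if your kit requires it, and check that they sit well above the blank and within the standard curve.

If the two lines grow at different rates, endpoint DNA will understate output per cell in the faster one. Harvest an extra gel of each at the start and divide by average DNA over the interval. For a 25% difference, I'd start with three or four gels per condition in each of at least three independent experiments, treating the experiment as your n.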